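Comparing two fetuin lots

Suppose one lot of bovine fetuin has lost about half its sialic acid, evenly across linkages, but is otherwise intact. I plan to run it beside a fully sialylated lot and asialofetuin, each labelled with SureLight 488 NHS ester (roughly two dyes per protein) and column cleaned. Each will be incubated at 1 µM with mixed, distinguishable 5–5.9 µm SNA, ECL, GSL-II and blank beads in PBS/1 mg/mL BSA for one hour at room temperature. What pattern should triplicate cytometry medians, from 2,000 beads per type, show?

I'll start with what each bead sees. SNA binds α2,6-linked sialic acid, ECL binds uncapped Galβ1,4GlcNAc, and GSL-II binds terminal GlcNAc. Removing sialic acid from fetuin's N-glycans takes away SNA sites and uncovers ECL sites, but exposes no GlcNAc because the galactose remains.

Does anything else differ between the preparations? They are labelled separately, so brightness per molecule need not cancel exactly. However, NHS esters react with protein amines, which desialylation leaves intact, and all three carry about two dyes. A mismatch of perhaps 10–20% could blur two close readings, but could not mimic a severalfold ECL increase. It would also move SNA and ECL together, whereas desialylation moves them oppositely. Any change in stickiness from the lost charge should be small in saline with BSA and visible on the blanks.

I also wonder whether half the sialic acid means half the signal. Fetuin carries roughly four α2,6-linked residues, so after random loss of half, over 90% of molecules still have at least one. At 1 µM, SNA may be well occupied, making its decline considerably smaller than 50%. ECL binds individual sites weakly and benefits from clustered galactose, so it should distinguish partial from complete exposure more clearly. These effects alter the spacing between samples without reversing the trends.

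After blank subtraction, I expect the fully sialylated lot to give high SNA and low ECL, and asialofetuin to give near-background SNA and the highest ECL. The affected lot should be positive on both, with ECL clearly between the references and SNA reduced, though possibly close to the intact lot. GSL-II should stay near blank for all three. I would read that pattern as partial desialylation, without converting the medians linearly into a percentage lost.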